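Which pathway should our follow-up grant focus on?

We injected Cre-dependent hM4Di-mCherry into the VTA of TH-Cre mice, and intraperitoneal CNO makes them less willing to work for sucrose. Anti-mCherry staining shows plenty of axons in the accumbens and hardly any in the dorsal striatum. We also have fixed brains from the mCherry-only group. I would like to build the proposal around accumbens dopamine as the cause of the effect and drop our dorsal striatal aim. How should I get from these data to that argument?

The usual argument is that the stained axons identify the inhibited pathway, but your stain only locates the receptor fusion. Dorsal axons could carry too little to detect, even with an antibody, and still lose output when CNO inhibits their cell bodies. Keep the dorsal aim for now. The step most likely to change your plan is mapping the axons with an unfused reporter.

1. Use your mCherry-only brains, provided that serotype, promoter, titer, volume, coordinates and expression time were comparable. Otherwise, prepare matched animals or co-express a distinguishable cell-filling reporter with the receptor, which lets you compare within each mouse.
2. Check that both constructs labeled similar midbrain populations. Look especially for spread into the substantia nigra, since it supplies the dorsal striatum.
3. Process matched striatal levels with identical staining and imaging. If free mCherry extends dorsally, treat that whole territory as potentially affected, although this does not prove it was inhibited. If both labels favor the accumbens, preferential targeting is a fair claim.
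4. To assign the behavior to accumbens-projecting neurons, put a retrograde Cre-dependent Flp vector in the accumbens and a Flp-dependent hM4Di vector in the VTA, then repeat the sucrose task. Any collaterals of those neurons will still be exposed.
5. Before describing the dorsal striatum as spared, measure dopamine release there with and without CNO, for example by voltammetry.

You cannot rescue the existing images with a correction factor. The evidence that the fusion labels less territory is qualitative and comes from separate animals. Trafficking is the likely explanation, but expression level and injection variability may contribute.

If the deadline comes first, write: "Receptor staining was concentrated in accumbens axons. Because the fusion may not reveal all projections and CNO was given systemically, dorsal striatal output may also have been reduced." Then propose step 4 as your first aim.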